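A hasty reader would take excellent viability the day after thawing as proof that stem cells had frozen well in their hydrogel. Yet such cells can later stop growing, secrete less and die, probably from injury caused by overly fast cooling. Any test taken before failure has had time to show will overrate success.

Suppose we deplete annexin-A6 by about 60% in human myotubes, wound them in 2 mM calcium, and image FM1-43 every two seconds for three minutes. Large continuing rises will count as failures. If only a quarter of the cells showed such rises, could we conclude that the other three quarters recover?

This plan also delivers its verdict early, so late failures would be credited as successes.

| Part | Freezing | Wounding |
|---|---|---|
| Early reassurance | Next-day viability | No steep dye rise |
| Real goal | Lasting function | Lasting repair |
| Later check | After several days | After an hour |

We could not conclude that, and might understate the need for annexin-A6. Unlike the viability stain, the dye can be visibly indecisive: about half the traces may be unclassifiable, probably because residual protein varies. Not every laboratory finds this, so check your own cells.

- Test fusion first. If depletion blocks it, add the shRNA about eight hours after starting differentiation.
- Photograph and number cells on gridded glass, including unwounded neighbours, which must stay attached for loss to be meaningful.
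- Report doubtful traces as undetermined.
- Rephotograph one hour after wounding, and compare the missing fraction of all wounded cells with that in scrambled controls.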